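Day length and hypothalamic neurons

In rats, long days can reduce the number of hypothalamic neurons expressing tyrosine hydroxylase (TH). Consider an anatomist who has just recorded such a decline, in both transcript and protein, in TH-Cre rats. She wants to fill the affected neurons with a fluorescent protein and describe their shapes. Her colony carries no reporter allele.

Marker loss need not put these neurons beyond reach, because Cre can remain after its driver becomes undetectable. Stain both treated and control rats at the intended injection age for Cre protein with TH protein, and separately with TH transcript. Divide Cre-positive, TH-negative cells by all Cre-positive cells. If this fraction rises while Cre totals hold, promptly inject a fast Cre-dependent vector, such as herpes simplex, and include labeled TH-negative neurons. The limited evidence comes from neonatal mice, so let the rat staining decide. If Cre is gone, inject earlier.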